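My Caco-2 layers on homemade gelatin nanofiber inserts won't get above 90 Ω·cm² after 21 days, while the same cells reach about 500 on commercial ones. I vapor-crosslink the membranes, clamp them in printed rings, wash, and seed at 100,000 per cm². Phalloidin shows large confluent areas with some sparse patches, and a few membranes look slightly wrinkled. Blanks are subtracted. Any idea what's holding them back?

Most likely current is escaping through those sparse patches, since even a small uncovered area can collapse the TEER of a good monolayer. I'd suspect uneven seeding on wrinkled membranes first, then residual glutaraldehyde. The other serious candidate is a leak at the clamp or through the printed ring, which blank subtraction won't correct.

To tell them apart, clamp impermeable film in an empty ring and measure it. Anything short of a very high or off-scale reading means a leak, so add a silicone gasket and seal the print with PDMS. Then stain a whole membrane for nuclei and ZO-1, and take z-stacks out to the rim. Gaps that follow wrinkles point to mounting, while rounded, dying cells suggest toxicity. Cells down among the fibers mean the pores are too large, so spin finer fibers or add a thin collagen gel.

Next time, quench with 0.1 M glycine for at least an hour, wash thoroughly, and soak overnight in medium. Clamp the membranes wet, so they've finished swelling and stay flat. Coat with collagen I, seed at 200,000 to 300,000 per cm², and track TEER twice weekly.

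If coverage and seal are good but TEER stays low, check Lucifer yellow permeability against your commercial inserts. Caco-2 can give lower TEER on soft fibrous supports and still form a usable barrier.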